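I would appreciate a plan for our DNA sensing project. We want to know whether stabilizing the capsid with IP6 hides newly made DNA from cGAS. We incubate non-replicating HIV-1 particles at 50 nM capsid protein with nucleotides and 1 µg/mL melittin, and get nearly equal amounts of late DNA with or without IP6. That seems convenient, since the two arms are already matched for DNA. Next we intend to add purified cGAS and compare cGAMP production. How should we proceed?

Titrate melittin with and without IP6 before you collect any cGAS data. Your matched yields may mean that cores are protected in both arms. At your input, doses below about 2.5 µg/mL can allow late synthesis without added IP6, possibly because the envelope is incompletely removed. Equal cGAMP signals could then wrongly suggest that capsid stability has no bearing on sensing.

1. Run your present reaction without dNTPs. The late signal should disappear. If it remains, deal with plasmid carryover.
2. Standardize on 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin and 5–8 µM of each dNTP. Include 1.65 mM total ribonucleotides with equimolar magnesium, which will not remove the IP6 requirement.
3. Set up pairs at 1, 2.5, 5, 10 and 20 µg/mL melittin, giving one tube in each pair 40 µM IP6. Include no-melittin and no-dNTP controls, and incubate for 16 hours at 37°C.
4. Quantify early and late DNA, then calculate R = late copies with IP6 / late copies without IP6. When the denominator is at background, report R as a lower bound. A decline confined to the unsupplemented tubes suggests that your original dose disrupted too little membrane.
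5. Adopt a dose at which R is high and has stopped climbing while the IP6 tubes remain productive. Expect something around 10 µg/mL.
6. Test cGAS on naked DNA with and without that dose, since melittin above about 25 µg/mL can inhibit this stage. Check IP6 the same way.
7. Run the sensing comparison, measuring DNA alongside cGAMP. The arms will probably now differ in DNA content, so cGAMP alone cannot tell you how exposed that DNA is.

Support for the low-dose effect is only qualitative, and the threshold may move with peptide lot, particle input and stray lipid. Let your own curve decide the dose.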